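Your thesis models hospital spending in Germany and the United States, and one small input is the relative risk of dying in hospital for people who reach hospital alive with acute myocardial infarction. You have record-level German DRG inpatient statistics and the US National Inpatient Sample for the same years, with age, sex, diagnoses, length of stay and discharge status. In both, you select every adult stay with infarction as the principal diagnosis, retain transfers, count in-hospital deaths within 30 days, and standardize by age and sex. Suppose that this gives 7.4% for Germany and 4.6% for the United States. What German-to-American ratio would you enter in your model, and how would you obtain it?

Dividing 7.4 by 4.6 gives 1.61, but the same gap could appear with identical care if the two files captured different people. Age and sex are already handled. Transfers count one patient as several stays and dilute mortality, but they do so in both countries, so only the difference in transfer rates matters, and its direction isn't evident from these figures.

Longer German stays leave more time for a death to occur in hospital, even with the 30-day cap. That would undermine a comparison of survival. Your input is death in hospital, though, and for a spending model the discharge pattern is part of what you want to represent. Different coding of small infarctions could also shift the denominators, but I see no defensible correction for it here.

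The rival that your selection leaves untouched is where the record begins. You want everyone who arrives alive. In Germany, someone who dies during emergency treatment shortly after arrival is generally billed as an inpatient. In the United States, someone who dies in the emergency department before admission generally never enters the National Inpatient Sample. Infarction deaths cluster in those first hours, so this omission selectively lowers the American rate. Dropping first-day deaths from both files would improve comparability, but would answer a question about early survivors.

The missing deaths can be estimated from the Nationwide Emergency Department Sample. As an illustration, one such death per hundred admissions raises American mortality to 5.6 out of 101, or 5.5%, giving a ratio of 1.33. Half as many gives 1.46. Some will be coded only as cardiac arrest, so even this correction may fall short.

I would enter 1.4 provisionally. Obtain the final value by adding weighted emergency department infarction deaths before admission, for the same years, to both the American numerator and denominator, then standardizing again and dividing 7.4% by the result. I am fairly confident that 1.61 overstates your ratio, but the size of the correction is my estimate until those deaths are counted.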